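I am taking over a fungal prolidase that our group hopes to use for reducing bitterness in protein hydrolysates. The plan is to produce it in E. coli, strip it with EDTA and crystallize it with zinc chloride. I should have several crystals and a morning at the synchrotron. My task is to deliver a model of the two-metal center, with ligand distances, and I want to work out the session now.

The natural first move would be to collect near 1 Å, find two anomalous peaks and call them zinc, since zinc is what we added. But manganese gives peaks there too. The acidic leucine aminopeptidase of T. brucei can end up with what is most likely manganese after EDTA treatment and zinc-only crystallization. That doesn't prove my prolidase will, but it gives me reason to look.

Extra EDTA is tempting. However, manganese might survive from the host or enter afterward from reagents, and neither account is established. I will spend the effort on identification.

My first measurement will be X-ray fluorescence, excited at 0.98 Å so that zinc responds. I need a spectrum of the crystal and another of a loop of its surrounding solution. I will look at 8.64 keV for zinc and 5.90 keV for manganese, and scan for other transition metals. If there is only zinc, and more than in the blank, strong anomalous peaks and sensible geometry will be enough to build it.

Otherwise I must examine the sites individually, since the spectrum says nothing about location. I will collect at 0.98 and 1.305 Å on the same crystal, one on each side of the zinc edge at 1.283 Å. Friedel mates stay separate, and both anomalous difference maps get refined model phases and the same resolution cutoff.

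Going to 1.305 Å, I expect zinc to lose about four fifths of its peak and manganese to gain about half. Something in between may be a mixture. If one dataset is poorer, I will divide the metal peaks by visible sulfur peaks, a ratio that stays level for manganese and plunges for zinc.

Iron, cobalt, nickel and copper would also gain, so the spectrum has to name a rising peak. If it leaves several choices, I will bracket their edges, including manganese at 1.896 Å.

I won't infer the fungus's own cofactor from this. Sites without metal density will stay empty, untested assignments will be marked provisional, and the rest will get the element my spectrum and maps agree on.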